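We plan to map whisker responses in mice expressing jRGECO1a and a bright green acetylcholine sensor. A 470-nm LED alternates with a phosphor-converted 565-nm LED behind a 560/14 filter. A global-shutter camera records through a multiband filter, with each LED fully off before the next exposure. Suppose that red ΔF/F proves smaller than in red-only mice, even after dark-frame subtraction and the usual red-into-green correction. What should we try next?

One might first blame blue pulses spilling into red exposures, but each pulse ends before the next frame begins.

More telling is that the two groups differ by a fluorescent material that the detector can see, while the blank contains no specimen at all. Such a blank leaves every unintended glow inside the measurement. Tumour imaging meets this problem when an enzyme probe, assumed dark until activated, shines in its intact form and reduces contrast with healthy tissue.

The material assumed dark here is the green sensor under the 565-nm LED. Any light it contributes increases F without a matching increase in the calcium-driven ΔF. We might then conclude that expressing the sensor suppresses cortical activity. The usual correction cannot help, since it alters only the green frames.

The next thing to examine is the excitation. Phosphor-converted 565-nm LEDs carry a secondary peak near 425 nm, which can cross a 560/14 filter and excite green indicators. Insert a 450-nm longpass in that path, and image a green-only specimen with and without it at fixed settings. A loss larger than the filter's normal attenuation identifies a leak. In that case, repeat both groups with the longpass fitted, to learn how much of the shortfall it explains, and use only the new red frames for unmixing.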